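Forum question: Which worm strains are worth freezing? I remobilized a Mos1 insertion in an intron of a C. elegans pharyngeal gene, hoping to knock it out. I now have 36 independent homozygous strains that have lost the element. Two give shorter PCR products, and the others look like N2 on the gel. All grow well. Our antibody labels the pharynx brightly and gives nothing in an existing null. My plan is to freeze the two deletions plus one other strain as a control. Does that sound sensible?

Best answer: Hold on to all 36 until you have stained them. Your gel measures the length of one interval, whereas you care about protein. A few missing bases or a change elsewhere in the gene would go unnoticed, so you could discard a useful mutant or freeze it as your control. Protein loss with complete excision and intact exons is known from one fly Minos allele. Whether it happens with Mos1 is uncertain, and staining is how you find out.

Run N2 and the null in every batch, and avoid saturating the images. Subtract each image's background from its mean pharyngeal intensity to get S, then compute (S_strain − S_null)/(S_N2 − S_null). Follow up strains that repeatedly fall below the spread of N2 animals.

Test those for complementation with the null, using heterozygous controls, and try transgenic rescue. Next, sequence the complete gene, introns and all, against the starting strain. Choose a control with normal staining and phenotype. Keep your two deletions under consideration even if they stain, because an inactive protein can retain its epitope.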